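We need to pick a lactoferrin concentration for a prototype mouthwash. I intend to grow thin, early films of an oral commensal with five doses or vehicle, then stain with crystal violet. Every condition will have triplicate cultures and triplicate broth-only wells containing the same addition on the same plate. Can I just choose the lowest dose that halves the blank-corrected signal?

Only if those blanks pass inspection, so compare each with its culture before correcting. With PLL lectins and a thin Photorhabdus biofilm, sterile protein wells take more stain than treated cultures, and correction gives impossible negative amounts. If lactoferrin turns out similar, blanks that rise with dose could fake a dose response.

Should any blank clearly exceed its culture, leave the whole series uncorrected instead of zeroing negatives. Compare each dose directly with vehicle cultures, and graph the sterile series separately. Halving raw staining need not mean halving biofilm, so take forward the lowest dose that reproducibly reduces culture staining for confirmation.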